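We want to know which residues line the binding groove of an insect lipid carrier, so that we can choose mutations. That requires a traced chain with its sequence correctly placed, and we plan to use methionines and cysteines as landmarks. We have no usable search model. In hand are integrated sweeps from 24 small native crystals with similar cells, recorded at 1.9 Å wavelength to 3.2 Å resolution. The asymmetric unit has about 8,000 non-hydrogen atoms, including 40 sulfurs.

Both your phases and your landmarks depend on locating sulfur, so begin with the size of its signal:

|ΔF|/F ≈ √(2 × 40/8000) × f″/6.7.

Here 6.7 is the effective scattering of an average protein atom. With f″ near 0.8 electrons, the ratio is roughly 1%.

Each measured difference is approximately

ΔF(observed) = ΔF(true) + εF + noise,

where ε is the residual scale mismatch between Friedel mates. Averaging n observations shrinks the noise by √n, but any shared part of ε persists. A mismatch near 1% therefore rivals the signal at any multiplicity, which is how conventional merging can fail.

It follows that you should reduce ε first, through local scaling, and weight crystals to preserve their anomalous differences. Run phenix.scale_and_merge on all 24 consistently indexed, unmerged sets, with mates separate. Only then consider more data to reduce the noise.

This argument does not prove which program is best, so compare merges in SHELXC. Find the sites with SHELXD, confirm them by density modification, and anchor the sequence on them before choosing mutations.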